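Proteins in complexes have dense interaction networks, whereas metabolic proteins have sparse ones. Because disease genes concentrate in particular functions, comparing them with random genes usually exaggerates how much of their wiring has to do with disease.

Likewise, a wheat leaf can seem wetter when its infrared reflectance is read from below. Its water content hasn't changed on being turned over, so structure or composition probably shifts the index. Each measure absorbs a background trait.

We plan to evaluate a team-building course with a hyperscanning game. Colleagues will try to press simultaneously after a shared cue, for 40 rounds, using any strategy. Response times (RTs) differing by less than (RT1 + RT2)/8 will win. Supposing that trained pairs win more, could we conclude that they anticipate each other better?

The groups may differ in another input to the score, which alone could separate them.

- Wins correspond to connectivity or the water index.
- Anticipation corresponds to disease relevance or true wetness.
- Response pace corresponds to gene function or leaf structure.

A course that merely encouraged eagerness might look effective. Speeded reactions are so alike that racers can win without coordinating. Findings vary between labs, so check by piloting racing against deliberate coordination.

Reduce the fast margins smoothly. Working in seconds, take A = (exp(RT) − 1)/2.5 below 1.6 s, otherwise A = RT, and require |RT1 − RT2| < (A1 + A2)/8. Warn players that quick responses make winning harder, without disclosing formula or breakpoint. Since long waits still earn wide margins, compare the groups' raw gaps too.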